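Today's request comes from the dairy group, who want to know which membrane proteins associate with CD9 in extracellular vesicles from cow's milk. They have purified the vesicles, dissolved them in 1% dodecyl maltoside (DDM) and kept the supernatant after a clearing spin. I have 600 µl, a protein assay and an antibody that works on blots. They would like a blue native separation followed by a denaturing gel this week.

The key step is to wash some extract before it meets the dye, by diluting it roughly tenfold in cold native buffer containing 0.5% DDM and concentrating it back over 100 kDa regenerated cellulose. I'll try brief spins at 3,000 × g, mixing in between. A smaller cutoff would trap detergent micelles.

Although the supernatant looks clear, it still contains dissolved vesicle lipid. That may smear the native lane and erase the vertical alignment I need to recognise partners, and spinning harder is unlikely to remove it.

I'm borrowing this from bacterial vesicles, where the support is qualitative and the lipid explanation unproven. I'll therefore load matched protein amounts of unwashed material, washed material and material given a further wash in 0.1% DDM. Each gets G-250 at a quarter of its detergent concentration just before loading.

CD9 is small, so I'll blot the filtrate too, and watch for complexes breaking into smaller ones. I'll keep whichever preparation gives tight spots with the least handling, even if that is the unwashed one.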